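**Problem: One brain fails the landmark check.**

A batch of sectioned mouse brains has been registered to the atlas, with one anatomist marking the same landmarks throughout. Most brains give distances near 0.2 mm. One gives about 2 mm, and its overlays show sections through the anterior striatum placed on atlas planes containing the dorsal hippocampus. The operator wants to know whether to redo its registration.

Striatal sections sitting on hippocampal planes show that the alignment is wrong, regardless of where anyone clicked. Redo the registration.

Landmark distances need more careful interpretation when they are comparable to a person's marking error. They may then mostly describe the annotator, and separating the contributions requires a simulated stack with known transforms. Here, the same person's error and the software's together come to only a tenth as much in the other brains, and the overlays independently confirm the failure. Calibrating her would not change the decision.

**Remedy:** Check the section order, the anterior-to-posterior direction, the recorded spacing and the pixel size. Make sure missing sections have been entered as gaps. Correct the starting atlas position or widen the search for planes and cutting angle, then rerun.

**Verification:** Apply the new mapping T to each existing mark h and recompute |T(h) − a| against its atlas landmark a. Accept the brain when its overlays match and its distances resemble the rest of the batch. Record the remaining distance as combined annotator and algorithm error.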